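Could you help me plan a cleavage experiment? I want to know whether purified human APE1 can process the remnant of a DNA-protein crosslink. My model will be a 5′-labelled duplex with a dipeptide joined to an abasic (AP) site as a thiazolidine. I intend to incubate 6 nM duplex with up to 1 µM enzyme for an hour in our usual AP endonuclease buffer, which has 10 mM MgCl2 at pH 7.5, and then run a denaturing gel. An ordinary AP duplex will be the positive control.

A quick reading of that gel would label the adduct resistant, although APE1 can cut it. Your buffer supports rapid cleavage of the control but almost none of the adduct, even with micromolar enzyme. High magnesium is the main obstacle. The higher pH only reduces incision.

1. Prepare two buffers, one with 20 mM HEPES-NaOH pH 7.5 and 10 mM MgCl2, and one with 30 mM HEPES-NaOH pH 6.8 and 0.1 mM MgCl2. Include 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA in each. Allow for EDTA in your stocks, which can bind much of that small amount of magnesium.

2. Keep the heat-labile substrate cool. One option is to anneal 60 fmol of labelled strand with 200 fmol of complement per 10 µl reaction, at 4°C for ten minutes.

3. Run both buffers at 30°C. Titrate APE1 at low magnesium, expecting a plateau around 10–20 nM for your 6 nM duplex.

4. Beyond the plateau, only time gives more product, so sample from 5 to 40 minutes. As a guide, expect a quick first five minutes and then a half-life somewhat under 20 minutes, though your sequence may differ.

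5. Include AP and lesion-free duplexes. Confirm that the adduct survives without enzyme and with APE1 plus 10 mM EDTA.

6. Separate the products by 20% urea-PAGE and quantify the adduct band itself. Contaminating AP DNA yields the same 5′-labelled product.

7. Repeat with a 3′ label. Incision directly 5′ to the adduct leaves a peptide-bearing fragment that runs more slowly than the AP product. An AP-sized fragment alone suggests reversal or contamination.

If the slower fragment appears, conclude that APE1 incises the intact adduct at low magnesium. Report resistance in these buffers only if the adduct survives excess enzyme and long incubation in both while the AP control is cut.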